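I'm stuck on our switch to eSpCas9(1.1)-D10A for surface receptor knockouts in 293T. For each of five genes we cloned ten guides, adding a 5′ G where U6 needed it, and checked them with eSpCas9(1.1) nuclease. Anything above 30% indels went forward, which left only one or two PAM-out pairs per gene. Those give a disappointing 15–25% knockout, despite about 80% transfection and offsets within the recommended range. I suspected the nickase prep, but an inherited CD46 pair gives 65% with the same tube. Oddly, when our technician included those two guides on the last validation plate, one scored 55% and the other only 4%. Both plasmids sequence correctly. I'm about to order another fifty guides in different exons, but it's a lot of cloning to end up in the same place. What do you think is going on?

I think your nuclease screen is discarding useful guides, so hold the order. A guide that is weak with eSpCas9(1.1) can work well in a pair with its nickase. The cause is unsettled, but the nuclease needs both its HNH and RuvC domains, whereas D10A uses only HNH, so poor RuvC cutting may not matter. A strong partner may also compensate for a weak one. Your cutoff would have rejected the CD46 pair, which is your best performer.

I would work through it in this order.

1. Go back to all fifty guides and list every PAM-out pair with nicks roughly 35–100 bp apart, whatever their nuclease scores or spacer lengths, prioritising 40–70 bp. Give each guide several partners where possible, including a strong one, since two inactive guides may not work together. Cotransfect the existing plasmids with the nickase in triplicate, using about 500 ng total per well of a 24-well plate, and stain for flow after seven to ten days. Include CD46, your current pairs and a non-targeting control. Good knockout from rejected guides would confirm that the filter was the problem.

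2. On that plate, run each CD46 guide alone with the nickase. Neither should do much, which would show that the 4% guide really contributes. Repeat its nuclease test by flow too, since one low value could be a failed well or an indel assay artefact.

3. Compare a few pairs using ordinary Cas9-D10A. The eSpCas9(1.1) nuclease often tolerates an extra 5′ G poorly, so check whether the low scorers, including that CD46 guide, carry one. Such guides may pair well as they are, though this is less certain when the G mismatches the target, so let the pair screen decide. If they stay weak in pairs and ordinary D10A rescues them, use it, or keep the enhanced enzyme and express exact 20-nt spacers through tRNA or ribozyme processing.

Order more only for genes that still lack a good pair. Design those as pairs from the outset, keep candidates that need an extra 5′ G, and test them directly with the nickase.

Meanwhile, 15–25% knockout is plenty for sorting receptor-negative cells. Sort your existing pools and restain a week later, and you may already have the knockouts you need.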